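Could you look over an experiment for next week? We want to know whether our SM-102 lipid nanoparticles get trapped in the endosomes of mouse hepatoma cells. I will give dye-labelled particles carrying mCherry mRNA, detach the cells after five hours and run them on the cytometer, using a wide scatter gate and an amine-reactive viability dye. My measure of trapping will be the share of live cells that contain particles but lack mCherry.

Damaged cells could inflate that share. In HeLa, MC3 particles produce membrane-damaged, low-forward-scatter cells with nearly normal uptake but almost no early reporter. eFluor 450 misses about half, in my view because it enters them less readily, whereas propidium iodide with Annexin V labels them all. Your cells might behave similarly. Stain split, unfixed aliquots both ways, using unlabelled particles with non-fluorescent cargo if colours clash, and back-gate your particle-positive, mCherry-negative cells onto scatter against untreated controls. Report any damaged population separately, and leave it out of your trapping score.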